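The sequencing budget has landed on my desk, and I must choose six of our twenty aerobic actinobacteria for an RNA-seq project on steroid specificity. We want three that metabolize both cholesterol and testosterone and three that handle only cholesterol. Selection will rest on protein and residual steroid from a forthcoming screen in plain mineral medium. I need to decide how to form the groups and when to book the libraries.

My whole comparison depends on "only cholesterol" being true. An aerobic actinobacterium can grow on cholesterol without help yet require cyclodextrin for testosterone, even though testosterone is more soluble. Others need a carrier for cholesterol itself. With plain medium alone, I could pay to compare groups that actually metabolize the same steroids.

Before choosing, I'll put every negative strain and steroid combination through methyl-β-cyclodextrin and tyloxapol separately, initially at 1% and 0.1%, after checking tolerance on a substrate the strain likes. There is no settled explanation for which carrier a strain needs, so I won't guess. Anything still negative gets an additional organic substrate with neither carrier, with cyclodextrin and with tyloxapol.

I'll want duplicate whole-culture extracts and protein measurements, with uninoculated and steroid-free partners for each recipe. Removal that depends on extra substrate counts as metabolism, which is enough to disqualify a supposed specialist.

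I'll book the libraries after these retests, drawing the second group only from cholesterol degraders with no detectable testosterone metabolism in any of the six conditions.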